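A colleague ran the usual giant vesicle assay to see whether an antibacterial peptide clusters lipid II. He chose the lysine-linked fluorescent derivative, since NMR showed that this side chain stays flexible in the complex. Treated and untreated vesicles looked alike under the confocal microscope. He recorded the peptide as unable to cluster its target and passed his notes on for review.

Repeat the assay with the dye at the far tip of the undecaprenyl chain and the headgroup left native. A flexible lysine does not show that the stem is unused, because a peptide can grip the backbone while that side chain moves. A dye there may still block binding or assembly, giving a wholly false negative. This is documented for only one ligand, so check it directly: alongside the new images, use atomic force microscopy to seek assemblies on bilayers containing 1 mol% unlabelled lipid II, with lipid II-free controls.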